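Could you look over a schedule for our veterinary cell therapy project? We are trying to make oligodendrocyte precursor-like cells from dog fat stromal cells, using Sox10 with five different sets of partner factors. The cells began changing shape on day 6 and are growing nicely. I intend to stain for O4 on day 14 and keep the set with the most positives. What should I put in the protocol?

Move the endpoint to four and six weeks, and rank by the percentage of cells that have myelin-associated glycoprotein (MAG), a small soma and branches. In the equivalent rat cells, Sox10 alone drives O4 and proliferation without full conversion, which takes three to four weeks to emerge. MAG starts absent and comes on unusually early, whereas MBP, MOG, CNPase and O1 are there already. That guidance rests on one laboratory's rat work, so run a canine time course with vector-only and Sox10-only wells, and drop any marker widespread in either.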